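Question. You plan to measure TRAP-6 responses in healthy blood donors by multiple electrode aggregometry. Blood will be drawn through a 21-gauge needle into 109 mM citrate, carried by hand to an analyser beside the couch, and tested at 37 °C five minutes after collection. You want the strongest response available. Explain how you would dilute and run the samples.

Model answer. Activation in transit is the usual worry, but these tubes travel only a few steps by hand. More important is that the customary recipe earned its reputation under a different condition from ours.

Alternatives often have different working ranges, so the winner under one condition can lose under another. The repair enzyme APE1 readily cuts ordinary damaged DNA sites in standard buffer, while peptide-bearing sites look resistant until magnesium and pH are lowered.

Here the alternatives are diluents, and the condition is the blood's age. Adding calcium to offset citrate helps in rested blood, but carrying that preference over would cost us signal.

For unknown reasons, the five-minute TRAP response with 3 mM CaCl₂ is about 30% below its rested level. The plain-saline response is already full, and appears to be the larger. I would therefore mix 300 µL of blood with 300 µL of warm, calcium-free 154 mM NaCl, incubate for three minutes, add 20 µL of 1 mM TRAP-6, and record for six minutes, logging each sample's delay.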